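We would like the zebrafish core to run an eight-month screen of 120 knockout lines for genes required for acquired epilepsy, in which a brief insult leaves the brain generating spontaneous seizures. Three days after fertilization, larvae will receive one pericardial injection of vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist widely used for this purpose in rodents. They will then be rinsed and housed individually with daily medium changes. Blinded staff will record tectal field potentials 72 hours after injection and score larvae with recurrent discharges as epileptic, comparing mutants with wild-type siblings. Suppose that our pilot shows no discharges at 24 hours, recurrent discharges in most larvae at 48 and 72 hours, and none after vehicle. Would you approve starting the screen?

The pilot resembles acquired epilepsy, with an insult, a silent interval and then recurrent discharges. That reading requires the insult to have ended, so the question is whether anything else would give the same time course.

Needle injury and recording artefacts would also affect vehicle larvae, which are quiet. Biased scoring is covered by blinding. Continued action of kainic acid is harder to dismiss. The drug is injected, so rinsing and medium changes remove only what the larva has already excreted. A rodent clears it through mature kidneys, whereas a three-day larva has a newly functioning pronephros and immature gills. Kainate is charged, crosses membranes poorly and is not expected to be readily metabolized. Its water solubility therefore does not ensure escape, and one injection could be an exposure lasting days.

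The silence at 24 hours seems to argue against this, since the body burden should be higher then. However, slow redistribution into the brain could delay the response, as could the rapid maturation of receptors and circuits between four and six days of age. High early exposure might even suppress activity through depolarization block, with discharges emerging as the concentration falls. Each would reproduce the pilot, including the clean controls. Retention is a risk and not an established fact, but nothing in the design excludes it, and the screen could spend eight months finding genes for drug clearance or acute sensitivity.

A glutamate antagonist would not settle the matter, because it could also silence true epileptic discharges. The informative test is to measure kainate by LC-MS in pooled, rinsed heads and trunks just after injection and at 24, 48 and 72 hours. If drug remains, naive five- and six-day larvae should be dosed to match the residual head concentrations and recorded over the following hours. Prompt discharges would show that leftover drug is enough to explain the phenotype.

The screen should not be approved yet. It can start if these few weeks of work show that discharges persist after kainate has cleared or fallen well below a convulsant level.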